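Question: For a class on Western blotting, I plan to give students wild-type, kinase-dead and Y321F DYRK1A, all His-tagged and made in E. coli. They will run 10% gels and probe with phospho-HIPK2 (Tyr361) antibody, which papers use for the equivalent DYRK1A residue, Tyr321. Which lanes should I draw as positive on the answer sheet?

Best answer: Your prediction depends on an antibody borrowed from a related protein picking out one modified site among several. Resemblance suggests that it will bind the intended site, but says nothing about what else it binds. Extra binding can go unnoticed in published work, because an inactive enzyme loses all its self-added phosphates and looks blank either way.

Here, you might draw only wild type as positive, and then mark down students whose blots are correct. This antibody is known to detect bacterially expressed Y321F too, probably through other autophosphorylated tyrosines.

Draw bands for wild type and Y321F, without promising their relative strength, and leave kinase-dead blank. Have the class confirm equal loading with anti-His. Give credit for concluding that DYRK1A autophosphorylates on tyrosine, and full marks for adding that this blot cannot assign the signal to Tyr321.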